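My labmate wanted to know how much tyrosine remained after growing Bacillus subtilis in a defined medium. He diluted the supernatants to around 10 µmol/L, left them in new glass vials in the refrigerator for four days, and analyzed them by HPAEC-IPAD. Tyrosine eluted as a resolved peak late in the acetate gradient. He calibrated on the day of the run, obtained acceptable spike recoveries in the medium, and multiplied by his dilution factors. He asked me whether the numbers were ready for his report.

His calculation is appropriate, and he can report the numbers.

Refrigerated glass vials do cause trouble on this instrument when the analyte is arginine. Arginine passes through the column almost unretained, and unwashed glass contributes a peak at nearly the same time. That peak grows as the vials wait, so dilute samples read high against fresh standards. For such an assay, one would inject fresh and stored water blanks and move to polypropylene.

The deciding fact here is that tyrosine elutes late and is resolved. The vial peak appears near the start of the chromatogram, far outside the window he integrated, so it adds nothing to his areas. He has no reason to subtract a vial blank or repeat the experiment in plastic on that account.

The ordinary requirements still apply. Each sample should fall within the calibrated range, and its concentration should be read from the curve and multiplied by its dilution factor. Calibrating on the same day was sensible, because the electrode's response falls as it ages.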